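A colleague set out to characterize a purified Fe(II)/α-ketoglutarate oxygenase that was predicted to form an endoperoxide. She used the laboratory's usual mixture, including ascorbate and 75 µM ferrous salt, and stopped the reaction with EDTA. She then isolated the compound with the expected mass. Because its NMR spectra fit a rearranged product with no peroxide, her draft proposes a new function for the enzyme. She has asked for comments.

The structure may be correct, but the experiment does not show that the enzyme made it. The usual supplement leaves Fe(II) free in solution, where it can break an O–O bond and set off a rearrangement that preserves the mass. EDTA added at the end cannot reverse this.

The essential revision is to repeat the assay with no added iron. Protein purified without chelators may carry enough metal for catalysis. She should keep the supplemented mixture only as a parallel comparison, stop both without acid, and overlay the chromatograms at the product mass. If her compound takes the place of another peak when iron is present, it is a suspected artifact, and the other peak is the one to scale up and characterize.

This explanation fits known peroxide chemistry but has had little direct testing in such assays. She can test it by treating the new product with Fe(II) and ascorbate without enzyme. If both assay conditions give the same products, her original recipe was acceptable.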